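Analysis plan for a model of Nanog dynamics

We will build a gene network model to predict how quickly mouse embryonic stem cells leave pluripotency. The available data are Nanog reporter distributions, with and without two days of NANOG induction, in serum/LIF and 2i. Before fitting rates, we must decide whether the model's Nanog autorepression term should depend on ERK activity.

Conventionally, ERK activity is fixed at zero in 2i, which could wrongly make autorepression appear ERK-independent. CHIR99021 permits phospho-ERK recovery from approximately eight hours after feeding, despite 1 µM PD0325901 and irrespective of NANOG induction. Our zero-ERK data will instead come from induced and uninduced cultures adapted to serum/LIF with PD0325901 alone, where suppression should persist and autorepression should cease. If repression is lost there but retained in 2i, the term will depend on ERK. Because evidence across laboratories is inconsistent, the analyst must first check phospho-ERK blots covering both days in both media.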